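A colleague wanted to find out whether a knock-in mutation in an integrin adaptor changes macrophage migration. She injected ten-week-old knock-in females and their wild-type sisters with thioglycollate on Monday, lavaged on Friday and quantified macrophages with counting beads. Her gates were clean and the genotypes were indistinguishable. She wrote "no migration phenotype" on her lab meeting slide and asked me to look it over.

The slide should say that she detected no difference in accumulation. In a simple steady state, the population equals influx divided by the per-cell loss rate, so a mutation that halves both is invisible. Whether her cells behave that way is unproven. Finding out takes a brief exit challenge and a transwell assay, and she needs both.

She should begin by confirming that her LPS lot clearly depletes wild-type lavage macrophages, and by fixing equivalence margins. The pilot's standard deviation of natural-log counts, s, gives the group size for 80% power as roughly 32s²/(ln Q)², with Q defined below. If s is 0.3, ten mice per arm can detect a Q near 1.7.

On Monday, all mice receive 1 mL of 4% thioglycollate intraperitoneally. On Friday, she randomly assigns each genotype to PBS or 1.25 µg LPS in 250 µL by the same route. Four hours afterward, she lavages and counts live F4/80-positive macrophages, leaving out eosinophils.

Using geometric means, retention is LPS divided by PBS, and Q is knock-in retention divided by wild-type retention. She should obtain Q and its confidence interval by exponentiating the genotype-by-treatment interaction fitted to log counts. A significant drop in just one genotype does not establish a difference.

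Whatever she finds, she then loads 100,000 LPS-naive macrophages per 5 µm insert in serum-free medium with 0.5% BSA, from about six mice per genotype. Lower wells contain either no chemokine or 10 ng/mL MCP-1. After 18 hours, she compares underside counts for each condition, since fold change over baseline can conceal generally slow cells.

An interval for Q wholly above 1, with reduced transwell migration, supports a defect. Her original wording requires both assays' intervals inside the margins. Other outcomes are inconclusive or assay-specific, and disagreement calls for viability and cytokine checks or tracking labeled cells to draining nodes.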